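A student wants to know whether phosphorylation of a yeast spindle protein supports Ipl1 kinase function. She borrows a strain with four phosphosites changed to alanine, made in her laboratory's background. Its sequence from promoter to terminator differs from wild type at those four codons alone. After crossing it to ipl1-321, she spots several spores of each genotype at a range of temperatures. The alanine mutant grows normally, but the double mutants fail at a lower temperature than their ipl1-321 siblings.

Question 1: When can a borrowed allele misrepresent its substitutions?

Answer: It can do so when it also encodes a tag. Tag and substitutions together may reverse an interaction, even if the tagged wild type behaves normally.

Question 2: Does that concern apply here?

Answer: It does not. The sequence shows four changed codons and nothing appended, so rebuilding would produce the same allele.

Question 3: What should she conclude?

Answer: She should accept the sibling comparison and report that the substitutions enhance the temperature sensitivity of ipl1-321.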